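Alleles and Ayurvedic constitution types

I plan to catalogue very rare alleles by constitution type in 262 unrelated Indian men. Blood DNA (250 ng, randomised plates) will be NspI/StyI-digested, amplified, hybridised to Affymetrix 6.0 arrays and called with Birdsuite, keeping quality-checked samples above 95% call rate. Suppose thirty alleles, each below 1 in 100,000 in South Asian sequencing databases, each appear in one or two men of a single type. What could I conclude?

Your array measures how brightly amplified fragments hybridise to two sets of allele probes, and the software assigns genotypes by clustering those intensities. At a very rare site, nearly everyone falls in one cluster, with no real heterozygote cluster to anchor the call. A nearby variant, an altered restriction site, a copy-number change or a chip blemish can push one man far enough out to be called a carrier. A 95% call rate only shows that calls were made.

How much error would matter? Below an allele frequency of 1 in 100,000, fewer than 1 in 50,000 men should be carriers. Even an illustrative false heterozygote rate of 1 in 1,000 would give over fifty false carriers per real one. Founder alleles in poorly sampled Indian communities could improve those odds, but this array mainly targets previously known common polymorphisms, so they are unlikely to explain most of your thirty.

Now imagine that none of the alleles were present. Scattered errors would still appear in one or two men each. Every singleton necessarily belongs to one type, and two carriers share a type about a third of the time with three similar-sized groups. That reproduces your result, even with randomised plates.

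You could conclude only that you have thirty unverified calls, most probably false, and no evidence of type specificity. Inspect the cluster plots and Sanger-sequence the apparent carriers from fresh aliquots before cataloguing anything. A real rare-allele catalogue needs sequencing, and linking even confirmed alleles to type needs a much larger, community-matched cohort.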